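Biological specimens can digest themselves until something puts their enzymes out of action. Researchers who open tiny worms by warming them with detergent and a protein-digesting enzyme can recover plenty of RNA, but in pieces. The worms' own nucleases probably attack it during the slow extraction. Immediate grinding in a denaturing solution keeps it intact. What matters, apparently, is how soon destruction is shut down.

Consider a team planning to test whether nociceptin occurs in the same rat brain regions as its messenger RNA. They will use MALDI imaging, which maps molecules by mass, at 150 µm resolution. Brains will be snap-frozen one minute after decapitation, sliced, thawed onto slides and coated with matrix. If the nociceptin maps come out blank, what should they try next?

Before adjusting the instrument, they should notice that their target has been keeping company with enzymes that were only paused. Under those conditions, intact molecules give way to scraps. Nociceptin is as vulnerable to peptidases as RNA is to nucleases, and its loss could suggest, falsely, that the message never yields peptide.

Grinding would erase the map, so the remedy here is heat. Even very prompt freezing is inadequate, and the team needs fresh brains, placed in a conductive stabilizer at 95 °C within a minute, heated through on the structure-preserving setting and frozen afterwards. This brings nociceptin into view and strengthens many other intact peptide signals roughly two- to sixfold, with little harm to images at 150 µm.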